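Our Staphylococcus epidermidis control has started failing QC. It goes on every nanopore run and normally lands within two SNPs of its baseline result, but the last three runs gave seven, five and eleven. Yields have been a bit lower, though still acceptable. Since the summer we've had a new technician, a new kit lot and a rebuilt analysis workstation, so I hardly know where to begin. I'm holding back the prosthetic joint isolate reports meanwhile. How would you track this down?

I'd start with the workstation, since a rebuild can silently change models, filters or the reference. The quickest test is to rerun raw data from an old passing control through the new setup, including basecalling. If it now fails, the analysis is responsible. If it passes, look at the bench.

- For an analysis fault, compare old and new logs for software versions, basecalling model (fast, hac or sup), matching variant caller model, reference and repeat masking. Restore and pin the validated settings. If the differences are baseline SNPs gone missing and you use Clair3, check those sites with BCFtools and read counts, since --haploid_precise can drop real SNPs mislabelled as heterozygous.
- Poorer data comes next, suggested by extra SNPs that vary between runs at weakly supported sites. Check the control's own depth and read quality, and downsample a good run to match. If needed, prepare one DNA extract with both kit lots and two operators.
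- Contamination gives intermediate allele fractions, often matching other staphylococci on the run. Re-extract from a pure culture and include a blank.
- Drift from serial subculture gives well-supported SNPs that recur. Ask how the control is maintained, and return to the frozen master stock.

If nothing separates these, send the same DNA for Illumina sequencing.

Keep holding the SNP-based results, but tell the clinicians about the delay and release independently validated identification and susceptibility results. Once the control passes, reanalyse all three runs for a software fault, or resequence for a bench fault.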